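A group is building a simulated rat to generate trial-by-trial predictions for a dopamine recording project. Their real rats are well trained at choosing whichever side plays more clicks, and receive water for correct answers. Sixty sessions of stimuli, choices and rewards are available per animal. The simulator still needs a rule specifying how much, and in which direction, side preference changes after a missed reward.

Fitting that rule to every trial risks reversing it. Suppose a fraction w of errors occurs during disengaged, one-sided responding. Then

P(repeat | error) = w·r_disengaged + (1 − w)·r_engaged,

where r denotes repetition probability. Since r_disengaged approaches one, the total can exceed one half although engaged rats switch. Persistent episodes also yield flat positive error weights across lags and increasing repetition over successive errors.

To isolate r_engaged, first fit a hidden Markov model of logistic choices, then estimate the rule from confidently stimulus-driven trials, retaining their original predecessors. Trust switching only beyond what history-free, state-switching simulations yield under the same procedure.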